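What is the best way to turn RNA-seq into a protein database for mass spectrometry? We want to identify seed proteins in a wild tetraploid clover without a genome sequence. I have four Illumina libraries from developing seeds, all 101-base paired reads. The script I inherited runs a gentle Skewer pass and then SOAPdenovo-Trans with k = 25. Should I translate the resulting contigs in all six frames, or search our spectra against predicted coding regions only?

Best answer: Use predicted coding regions, but change how you make the contigs, because your search cannot identify proteins missing from the database. Gentle trimming ahead of SOAPdenovo-Trans at k = 25 can cut conserved gene recovery roughly in half and leave far fewer complete open reading frames. Residual errors or adapters probably disturb its graph, though the cause is unproven.

1. Pick the assembler first. Trinity and Trans-ABySS are good defaults and are much less sensitive to trimming.

2. Correct the raw reads with Rcorrector. Save the originals for any variant analysis, since correction may erase real differences between your tetraploid's gene copies.

3. Match the trimming to the assembler. This is the crucial change. For SOAPdenovo-Trans, even corrected reads need Trimmomatic, with ILLUMINACLIP for your adapters followed by SLIDINGWINDOW:4:15 MINLEN:30. That cuts reads where mean quality over four bases falls below 15 and drops those shorter than 30 bases. Hold to it even if about a quarter disappear. For Trinity or Trans-ABySS, a gentle trim usually gives slightly more genes.

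4. Run SOAPdenovo-Trans on the strictly filtered reads at k = 21 and with multiple k-mers, and compare with Trinity. Either can match or exceed its completeness, although multiple k-mers may reduce contiguity and accuracy.

5. Use all four libraries. Try both pooling the reads and assembling separately before merging and clustering. Pooling can lose genes and merging can add redundancy, so compare complete and duplicated BUSCO genes.

6. Assemble under both trimming regimes with your chosen program, because Q15 is a starting point drawn from narrow evidence. Compare BUSCO recovery, open reading frame content and the fraction of reads mapping back. If all three are low, especially with raised GC content, look for adapters and trim harder before buying more sequencing.

Then predict proteins from the best assembly and search your spectra against them.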